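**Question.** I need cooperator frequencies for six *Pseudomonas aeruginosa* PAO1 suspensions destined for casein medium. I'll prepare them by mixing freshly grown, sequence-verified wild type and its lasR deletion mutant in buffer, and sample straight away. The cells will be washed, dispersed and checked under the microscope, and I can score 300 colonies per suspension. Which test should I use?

**Best answer.** Clumping is the common concern, but your microscope check covers it. The subtler issue is that the easy test, a skim milk halo, shows just one component of cooperation. Such shortcuts overcount when some individuals have that component and lack another. After evolution on casein, rpoS mutants fit this description: they clear milk yet cheat on a secreted aminopeptidase, and are picked out by failure to grow on N-acetyl-L-glutamate as sole nitrogen source.

That error needs an appreciable number of such cells. You have two verified genotypes, sampled before a third can spread. Your halo formers are wild type, and the others are the lasR mutant.

So use milk alone. Patch the colonies onto quarter-strength LB agar with 4% skim milk, beside both parents, and incubate for 18 hours at 37°C. The fraction with halos is your cooperator frequency.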